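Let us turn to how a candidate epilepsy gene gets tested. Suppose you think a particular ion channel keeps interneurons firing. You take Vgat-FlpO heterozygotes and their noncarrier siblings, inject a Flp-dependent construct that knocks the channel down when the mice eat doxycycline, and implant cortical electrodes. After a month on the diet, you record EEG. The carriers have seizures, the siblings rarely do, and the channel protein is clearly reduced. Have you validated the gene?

Not yet, because the mice that lost the channel are also the only ones with an insertion in their GABA transporter gene. Such carriers can have seizures after nothing more than a virus injection and an implant, and you should be prepared for that in half or more. Even weeks after outright interneuron ablation, rates can look like this background. We have only limited evidence on how widespread it is, so you find out in your own animals.

Here is how. Take carrier siblings, give them identical operations, and randomize them to the knockdown or a control construct. Let them heal for two weeks. Record continuous video-EEG for at least a week, and longer if events are infrequent. Only then give everyone doxycycline, and keep recording for at least four weeks after knockdown.

Now, for every week, find each group's average change in seizure frequency from baseline, and subtract control from knockdown. That difference is your effect. Make sure the controls held steady. And if the mice were already seizing, the most you can say is that losing the channel worsened their epilepsy.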